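A control should disable the feature under test while preserving everything that accompanies it. Otherwise, the accompaniments are counted as specific activity.

In rodent malaria parasites, researchers test gene-activating domains by fusing them to the DNA-binding protein TetR. Yet TetR can switch on the reporter by itself, for unknown reasons. Only the excess over a matched line carrying bare TetR belongs to the domain.

In fly neurons, a gene-silencing RNA hairpin can activate the energy sensor AMPK even without a target, possibly by engaging the silencing machinery. Against flies expressing no hairpin, this looks like an effect of losing the gene. Both fields need controls that still bear the load.

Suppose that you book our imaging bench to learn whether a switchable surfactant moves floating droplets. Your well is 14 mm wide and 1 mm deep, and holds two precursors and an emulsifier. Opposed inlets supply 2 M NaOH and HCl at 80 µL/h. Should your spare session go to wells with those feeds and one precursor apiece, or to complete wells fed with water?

We recommend the single-precursor wells. Like bare TetR or the targetless hairpin, they retain the burden, which here is two streams of concentrated solution. Water preserves the pumping but removes density contrast and chemistry together. Any flow lost with it could be wrongly assigned to the surfactant.

This matters because opposed molar feeds can drive paired vortices at this depth with no surfactant formed. Buoyancy is a plausible but unproven explanation, and surface flow away from the base does not identify Marangoni driving.

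Omit each precursor in turn, leaving the emulsifier, depth and feed rates unchanged. Average the velocity field over about two minutes, and log droplet clustering separately. Expect vortices to survive both omissions and clustering to disappear. Attribute the clustering to surfactant formation on that basis, and compare speeds before giving the surfactant any share of the circulation.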